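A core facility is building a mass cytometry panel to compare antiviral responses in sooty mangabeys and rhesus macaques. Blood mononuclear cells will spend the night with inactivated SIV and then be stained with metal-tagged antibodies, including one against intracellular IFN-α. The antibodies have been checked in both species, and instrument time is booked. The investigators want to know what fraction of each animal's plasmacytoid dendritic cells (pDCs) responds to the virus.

**Question 1. When should secretion be blocked, and why?**

Add brefeldin A 2 hours after the virus in both species. Metal-tagged antibodies, like fluorescent ones, detect only the cytokine left in a cell. IFN-α transcription is already strong at 2 hours, after which it declines in mangabeys but stays high in macaques. Waiting 8 hours for the response to build lets mangabey cells export their interferon, so many true responders score as negative.

**Question 2. How should the samples be run?**

Isolate and stimulate the cells straight after collection, on the same schedule for both species, since a few hours of waiting may sharply weaken mangabey pDCs. Incubate 4 million cells/mL with 1 ng/mL IL-3 for 30 minutes, then add inactivated virus at 3 µg/mL. Prepare unstimulated and microvesicle negative controls and a 10 µM CL097 positive control. Add 10 µg/mL brefeldin A at hour 2, and harvest and stain at hour 18. Report the IFN-α-positive percentage of live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive cells. As a rough guide from fluorescence cytometry, background should be under 2%, and CL097 should turn about half the pDCs positive.

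**Question 3. What must be done before a weak signal is called a defect?**

Measure IFN-α mRNA in unblocked cultures at 2, 4, 8 and 18 hours. Fold induction equals reference-normalized expression in stimulated cells divided by that in unstimulated cells. Strong early mRNA with weak staining should direct attention to the block. Because evidence on the best timing is thin, split one draw among blocks at 2, 4 and 8 hours and choose a time that catches the briefest response. Blocking before 2 hours is unvalidated, and slower stimuli may need longer. Describe the response's size and duration separately, as overnight staining blends the two.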